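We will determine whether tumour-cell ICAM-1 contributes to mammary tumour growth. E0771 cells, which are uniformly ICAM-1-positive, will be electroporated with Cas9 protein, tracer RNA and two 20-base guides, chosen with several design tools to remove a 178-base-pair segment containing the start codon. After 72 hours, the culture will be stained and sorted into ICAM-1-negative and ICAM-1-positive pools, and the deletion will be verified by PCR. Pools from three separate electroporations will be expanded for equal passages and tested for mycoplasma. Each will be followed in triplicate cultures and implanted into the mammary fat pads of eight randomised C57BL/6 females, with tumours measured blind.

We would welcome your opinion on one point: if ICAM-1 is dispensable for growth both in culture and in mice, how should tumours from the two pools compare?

Let's follow both pools from the cuvette to the mouse and mark anything that could treat them differently. They share the pulse, Cas9, RNAs, staining and sorter. Cas9 is foreign and synthetic RNA can trigger innate sensing, but we deliver them transiently, so both decay and dilute during expansion. We leave no vector or resistance protein for the mouse to reject.

The antibody is our first asymmetry, because it coats only the positive cells. It could block or crosslink ICAM-1, or mark cells for Fc-mediated clearance. That would matter if we implanted straight from the sorter. Here, ten doublings alone would dilute it roughly a thousandfold, with internalisation and shedding removing more, so we can set it aside.

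The second is cutting. Our negative pool is enriched for cells that received plenty of Cas9 and repaired breaks, so it may carry more transient damage, off-target edits or large deletions. To change tumour growth, a harmful lesion would have to affect much of the pool and persist through expansion. With carefully chosen guides and many independent founders, that is unlikely, and the parallel cultures would expose a general fitness cost.

Finally, what does the gate select? Since the starting line is uniformly positive, we are not pulling out a pre-existing negative subtype. The positive pool may include heterozygotes and edited cells still carrying old protein at 72 hours. That could weaken a real ICAM-1 effect, making a stain before implantation useful, but it cannot create a difference if ICAM-1 is dispensable.

We should therefore expect the two pools to give comparable tumour take, growth curves and final sizes, with ordinary scatter and no consistent direction across the three electroporations. The design is sound for that comparison.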